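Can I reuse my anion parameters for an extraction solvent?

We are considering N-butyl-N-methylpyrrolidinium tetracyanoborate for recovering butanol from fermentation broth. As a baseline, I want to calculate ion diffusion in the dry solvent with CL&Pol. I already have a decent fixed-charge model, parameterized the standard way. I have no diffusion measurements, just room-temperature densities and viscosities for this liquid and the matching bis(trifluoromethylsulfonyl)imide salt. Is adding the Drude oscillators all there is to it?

If "standard" means CHELPG, test those charges before reusing them. They can look fine until Drudes are added, then make tetracyanoborate anions stick together and slow everything by roughly a factor of four to seven. That is known for only a little phosphonium chemistry, so your cation needs a direct check.

Make a second topology using atomic dipole moment corrected Hirshfeld (ADCH) charges, which Multiwfn will give you from the optimized anion's wavefunction. Give equivalent atoms their mean charge, make the sum exactly −1, and add the oscillators last, preserving each atom's total. In both versions, scale just the cation–anion Lennard-Jones well depths, and read the coefficients to be sure. Scaling like-ion pairs too can leave an ADCH liquid underdense and at least tenfold too fast.

Run both with otherwise identical settings. Look for anion–anion radial distribution peaks growing at short range relative to your fixed-charge run, and compare densities with experiment. Then simulate your reference salt. Whichever liquid has the lower measured viscosity should generally diffuse faster, so distrust charges that strongly reverse that order.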